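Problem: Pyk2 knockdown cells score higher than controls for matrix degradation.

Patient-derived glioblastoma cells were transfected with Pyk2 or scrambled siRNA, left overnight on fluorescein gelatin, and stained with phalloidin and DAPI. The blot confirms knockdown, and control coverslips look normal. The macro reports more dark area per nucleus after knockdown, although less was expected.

Check for tearing. Pyk2-depleted cells can rip a coating that withstands controls, and thresholding counts the gaps as digestion, potentially reversing an inhibition. View raw gelatin beside phalloidin in every condition, blinded. Outline sharp-edged gaps adjoining bright, bunched gelatin, and exclude gaps and folds before estimating background or thresholding. Divide digested area by nuclei from the same retained regions. Report torn area, the fraction of cells excluded, and results with and without exclusion. These visual criteria are unvalidated, so check with GM6001, which should suppress digestion but leave tears. Report inseparable conditions as unquantifiable.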